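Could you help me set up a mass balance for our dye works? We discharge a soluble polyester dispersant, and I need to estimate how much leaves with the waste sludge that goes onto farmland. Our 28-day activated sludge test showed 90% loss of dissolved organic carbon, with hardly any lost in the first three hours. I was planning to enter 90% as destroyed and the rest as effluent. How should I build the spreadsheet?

Hold off on that 90%, because it may include the very material you want to track onto farmland. Polyester fragments can bind to solids long after the three-hour sample, and your analysis counts them as gone.

First, commission a 28-day run in sealed, pressure-monitored bottles with CO₂ absorbers. Ask for 400 mg/L washed solids, 125 mg/L test carbon, sufficient headspace oxygen, replicates, blanks, and reference and toxicity controls. The same bottles must supply both oxygen consumption and dissolved carbon loss.

Next, calculate biodegradation as 100 × (oxygen used with dispersant − oxygen used in blanks)/the dose's theoretical oxygen demand. If this is under 60% and far below removal, do not treat the missing carbon as destroyed. Have the solids analysed and suspect monomers tested. The difference is not simply sorbed polymer, since growth alone can account for 10–20 points.

Meanwhile, include a worst case in which everything removed stays in the sludge. Even the new, unstandardized test will not give your plant's actual rate or prove that every constituent degrades.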